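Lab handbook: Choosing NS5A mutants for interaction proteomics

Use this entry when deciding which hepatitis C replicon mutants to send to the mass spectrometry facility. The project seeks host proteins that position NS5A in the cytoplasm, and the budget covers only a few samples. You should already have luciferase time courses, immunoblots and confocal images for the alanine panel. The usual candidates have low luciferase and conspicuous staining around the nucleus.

1. Find two domain II mutants as impaired as each candidate, because low replication alone might alter staining.
2. Verify similar NS5A levels and replication on imaging day. Use luciferase over its four-hour value, relative to wild type, to correct for delivery.
3. Image these replicons together with wild type, since plasmid patterns may not carry over to replicating cells.
4. Measure punctum-to-nucleus distances. Submit candidates that shift while their controls stay normal, as shared shifts leave specificity unproven.
5. Confirm this in fresh electroporations before booking, because other laboratories report mixed outcomes.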